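In the renal carcinoma line 786-O grown in 3D gels, three days of the FOXM1 inhibitor FDI-6 at 135 µM leaves about half the cells without a nucleus visible by live Hoechst DNA staining. Some patient-derived kidney tumor cells also lose staining, while the dead-cell dye ethidium homodimer labels very few cells. Treating each stained nucleus as one cell therefore silently drops affected cells from counts and nuclear measurements. The remaining nuclei often look small or fragmented, so their pieces could also be counted as extra cells.

The nuclei may be breaking up and dissolving, or the compound may be quenching Hoechst or reducing its uptake. Either way, check before relying on nuclear counts.

At your highest dose and final time point, stain live cultures for 30 minutes with 2 µM calcein-AM, which fills live cell bodies, and 4 µM ethidium homodimer-1. Add 5 µg/mL Hoechst 33342 for the last 8 minutes. Overlay these channels with transmitted light for about 100 treated and 100 vehicle cells, focusing through each to catch out-of-plane nuclei.

If treated bodies lack Hoechst signal while vehicle cells at similar depth stain well, count bodies instead. First try outlining them from calcein without requiring a nucleus, adding those seen only by ethidium or transmitted light. Calcein is workable for outlining colonies, but how well it recovers affected cells isn't established, so compare with blinded manual counts. Avoid roundness filters, because these cells can be thin and protruding, and report inseparable clusters as colonies.

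Assign each DNA piece to its enclosing body. Report the fractions of cells with undetectable and fragmented nuclei alongside nuclear size, which describes only the visible nuclei.

Then wash, fix, permeabilize and apply a far-red DNA dye. If the missing nuclei appear, switch to this protocol. If they remain undetectable while vehicle nuclei stain well, report nuclear loss and test viability separately.

Disturbing cell division does not by itself predict signal loss. In the same 786-O assay, nuclei are abnormal but remain visible after FOXD1 knockout or treatment with AMZ30 or silibinin, although fragments could still inflate counts. Whether signal loss extends to other tissues, monolayers or lower FDI-6 doses isn't established, so run the overlay there too. Do the same for close analogues and other FOXM1 inhibitors.

Colony counts from transmitted light never depend on finding nuclei, but may include bodies that can no longer grow. If the overlay shows one nucleus in nearly every cell under every treatment, keep ordinary nuclear counting.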